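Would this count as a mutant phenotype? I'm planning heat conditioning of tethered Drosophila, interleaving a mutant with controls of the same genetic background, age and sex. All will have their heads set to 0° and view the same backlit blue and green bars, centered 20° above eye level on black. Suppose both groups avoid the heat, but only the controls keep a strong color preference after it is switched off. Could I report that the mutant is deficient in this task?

Yes. Good avoidance followed by no memory should make you suspect the layout when color bars on black sit at or below eye level, or when heads are tipped upward. Under those conditions, perfectly capable flies can appear to remember nothing.

Your bars are already at +20° and your heads are level. Strong memory in interleaved controls would also show directly that this display and height work for that genetic background, in the same sessions. You would have no reason to search through elevations before accepting the result.

Analyze it in the normal way. Balance the punished color, calculate one heat-off preference index per fly, and compare the genotypes directly, giving the difference and its confidence interval. Show training avoidance alongside it. Untrained color discrimination is worth including too, as with any visual learning mutant, since it helps you work out which part of the task is affected.

If the groups separate as you describe, keep the layout and report that the mutant has a deficit in this color memory task.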